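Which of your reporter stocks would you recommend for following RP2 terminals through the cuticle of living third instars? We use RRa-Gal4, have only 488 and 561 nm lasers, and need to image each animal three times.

I'd choose a bright membrane GFP, ideally 10xUAS-IVS-myr::GFP, imaged at 488 nm, in larvae with two copies of both RRa-Gal4 and the reporter. With one copy, as in an ordinary outcross, third instars may show only aCC and leave RP2 invisible. Use a stock homozygous for both, or bring them in from both parents and select against Tubby or fluorescent balancers. This may not hold for every stock, and a strong reporter might get by with one copy, so first compare one and two copies in live larvae, looking for terminals on muscles 2, 9 and 10.

I can't see the stock list, so check what is on hand, but UAS-CD4-tdGFP is just as suitable. Both outline thin axons and small boutons better than cytoplasmic GFP. Ordinary UAS-mCD8::GFP also works, and could save you generations if you have it already combined with RRa.

UAS-CD4-tdTomato at 561 nm is the better choice if cuticle autofluorescence is troublesome or you need green for another marker. Otherwise, keep 561 nm for a red synaptic or muscle label.

aCC makes large type Ib boutons on muscle 1. RP2 makes smaller type Is boutons across several dorsal muscles, so follow it on muscle 2, or on 9 or 10, which lie nearer the cuticle. Choose a segment in A2 to A4 and take an overview with the tracheae as landmarks so you can find it again.

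Rinse and dry the larva, then mount it dorsal side against the coverslip in a little halocarbon oil, with spacers that flatten it only slightly. Brief desflurane anesthesia in a sealed chamber, with proper ventilation, stops movement and allows repeated recovery. A microfluidic or gentle compression chamber is better if anesthetic could affect your measurement, though you'll get more motion. Start with a 40x water or oil objective, 0.15 to 0.2 µm pixels, 0.5 to 1 µm steps and the lowest usable laser power.

Keep sessions to about 10 to 15 minutes and return each larva to its own moist food dish. Start in early third instar, because at 25°C you have only about two days, enough for imaging at 0, 18 and 36 hours. Pilot five animals through all three sessions, then start with about twice the number you need. Siblings imaged only at the final time point will show whether handling has slowed terminal growth.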